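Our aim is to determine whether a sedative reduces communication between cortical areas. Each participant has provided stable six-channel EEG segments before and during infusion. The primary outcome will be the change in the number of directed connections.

We will count connections using both partial directed coherence (PDC) and partial mutual information on mixed embedding (PMIME). A few nonlinear couplings can inflate PDC counts network-wide despite phase-shuffled surrogate testing, so a change in linearity could masquerade as lost communication. If PDC is markedly denser and discordant in either condition, we will withhold its counts. PMIME will replace it unless coupling appears band-specific, where PMIME is unreliable. Nonlinear, band-specific cases will be declared unresolved. Because the evidence is mixed, we will first measure false detections in matched simulations of known networks.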